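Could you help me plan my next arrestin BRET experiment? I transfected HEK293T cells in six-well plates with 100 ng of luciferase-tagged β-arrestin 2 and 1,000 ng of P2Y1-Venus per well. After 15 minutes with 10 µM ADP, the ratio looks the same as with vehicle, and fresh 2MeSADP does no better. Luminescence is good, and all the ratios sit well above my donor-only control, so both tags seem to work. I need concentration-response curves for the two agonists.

An agonist response measures only the recruitment added to what was already there. P2Y1 is active without ligand, so the customary receptor excess can engage arrestin in advance and leave ADP nothing to add. Your high baseline fits this explanation.

The main change is to use much less receptor. Keep arrestin at 100 ng and screen 1, 3, 10, 30, 100, 300 and 1,000 ng of receptor plasmid, equalizing DNA with empty vector. Cover the whole range, since a few twofold dilutions may never leave the plateau.

At each amount, read vehicle, 10 µM agonist and 1–10 µM of the inverse agonist MRS2500 after 15 minutes. Divide acceptor emission by donor emission, then subtract the vehicle ratio from each ligand ratio to get ΔBRET. As receptor falls, expect the baseline to drop, the negative MRS2500 response to fade and a positive agonist response to emerge. Confirm that donor luminescence holds steady.

Run your curves at the amount with the largest reproducible positive ΔBRET, which will probably be toward the low end.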